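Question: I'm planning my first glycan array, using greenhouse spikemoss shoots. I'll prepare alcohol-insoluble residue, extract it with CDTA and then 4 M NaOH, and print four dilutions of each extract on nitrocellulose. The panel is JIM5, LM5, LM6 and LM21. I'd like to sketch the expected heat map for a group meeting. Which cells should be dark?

Best answer: Your sketch requires an assumption about which solvent releases which polymer. Labels such as "pectin fraction" record how familiar samples behave. Release depends on the material as well as the solvent, so in a distant lineage the label may stop describing what is in the tube.

The customary drawing puts JIM5, LM5 and LM6 under CDTA, and only LM21 under NaOH. If you let that drawing decide which spots get probed, you would see faint pectin signals and might think your shoots had hardly any.

For spikemoss, shade all four cells under NaOH and leave the CDTA column pale. Mannan is where you would expect it, but the homogalacturonan, galactan and arabinan epitopes also need alkali for effective release. You couldn't deduce this, and nobody knows the mechanism. The pattern is semi-quantitative and best established in one species, so don't put numbers on the sketch.

You may be tempted to leave the JIM5 cell blank, because that antibody favours partly methyl-esterified homogalacturonan and NaOH removes esters. It nevertheless binds in spikemoss 4 M NaOH extracts, although that tells you nothing about esterification in the living plant. Give the NaOH spots first call on every pectin antibody, run LM19 beside JIM5 to cover unesterified chains, and probe CDTA as stocks allow.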